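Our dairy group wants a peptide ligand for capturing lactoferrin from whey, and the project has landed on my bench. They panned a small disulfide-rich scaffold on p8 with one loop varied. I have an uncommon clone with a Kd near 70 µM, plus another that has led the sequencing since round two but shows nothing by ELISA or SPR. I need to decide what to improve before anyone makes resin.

My instinct is to use the one with a number. Yet many peptide copies per phage, selected repeatedly, can reveal binding that neither assay sees. The sequencing leader could finish as the better ligand, so both stay in.

What would persuade me that it recognizes lactoferrin? Inhibition of titrated phage by the 70 µM peptide would point to a shared site, though no inhibition would settle little. More informative is an NNK scan, changing each non-cysteine residue singly, followed by two pannings and sequencing to see which substitutions rise or fall. Precedent is slim and growth bias is possible. If omitting lactoferrin changes neither recovery nor preferences, I'll abandon it.

The room for improvement may lie in the loops nobody varied. Each gets its own fully randomized library with the first loop held constant, still on p8 because I need the avidity. Only then will I transfer roughly ten improved clones to p3 and continue with those above twice ELISA background. Resin can wait for SPR on several folded descendants.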